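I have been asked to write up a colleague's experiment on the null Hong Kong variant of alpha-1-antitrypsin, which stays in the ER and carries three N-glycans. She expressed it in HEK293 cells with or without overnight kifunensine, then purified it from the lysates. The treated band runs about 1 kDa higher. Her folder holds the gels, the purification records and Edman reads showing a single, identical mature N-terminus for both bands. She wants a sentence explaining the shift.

Both bands begin at the mature N-terminus, so the signal peptide is gone in both conditions. That settles the doubt I would otherwise have about an overnight treatment.

The doubt applies to proteins that lose their signal sequence slowly. Overexpressed EDEM1 can still run high after prolonged kifunensine even with its N-glycans removed, so mannose cannot be its whole explanation. Delayed cleavage is a plausible, unproven cause, and the extra 2–4 kDa would look much like a glycan change. With a protein like that, I would compare PNGase F digests before naming a cause.

Here, the Edman reads already exclude a retained signal peptide, so I can take the usual reading. Kifunensine inhibits the mannosidases that trim these glycans. At 162 Da per mannose, three glycans keeping one to four extra residues each would add about 0.5–1.9 kDa, which is compatible with the gel.

I will send her this sentence: "The variant migrated more slowly after kifunensine treatment, consistent with reduced mannose trimming of its N-glycans."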